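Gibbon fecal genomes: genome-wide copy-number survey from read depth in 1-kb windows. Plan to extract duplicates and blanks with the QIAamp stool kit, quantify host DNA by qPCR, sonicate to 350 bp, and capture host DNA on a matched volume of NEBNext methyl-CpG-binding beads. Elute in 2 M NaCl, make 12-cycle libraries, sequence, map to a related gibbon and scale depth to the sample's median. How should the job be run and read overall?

Your depth will measure copy number multiplied by capture efficiency, and these beads respond to methylated CpGs per fragment. A 350 bp fragment carries only about three CpGs on average, with many carrying one or none. CpG-poor sequence and unmethylated islands will be recovered badly, while methylated CpG-rich sequence, including Alus, will be favoured. A 1-kb window averages out little of this.

A heterozygous deletion halves depth and a single-copy gain adds 50%, whereas capture could plausibly vary severalfold. A perfectly diploid genome would therefore show widespread apparent gains and losses. Duplicates would agree, blanks would be clean, and median scaling would leave the pattern intact. GC correction helps only partly, because GC content doesn't specify CpG density or methylation. Mapping to another species adds further false losses in divergent regions.

I wouldn't read these windows as copy number. For that, shotgun-sequence uncaptured libraries from the samples with the highest host fraction by qPCR, or use blood or tissue. If capture is unavoidable, normalize against identically processed fecal samples, model CpG density, mask poorly mapping regions and call only large events, confirming them by ddPCR on uncaptured DNA. The captured libraries remain useful for SNPs at well-covered sites.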